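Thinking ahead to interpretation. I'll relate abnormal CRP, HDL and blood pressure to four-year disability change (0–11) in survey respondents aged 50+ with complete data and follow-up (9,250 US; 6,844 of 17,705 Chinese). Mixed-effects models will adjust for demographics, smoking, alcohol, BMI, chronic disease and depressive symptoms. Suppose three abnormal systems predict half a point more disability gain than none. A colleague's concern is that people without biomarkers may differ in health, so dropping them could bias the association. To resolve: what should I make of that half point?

About 61% of the Chinese cohort is excluded, so the analysed sample may well differ in health. That matters for estimating prevalence, but the half point compares groups that passed through the same filter. To distort it, inclusion would have to depend on disability change differently across biomarker groups, beyond what age, chronic disease, depressive symptoms and the other covariates capture.

As a rough check, if the included 39% show +0.5, the excluded would need about −0.3 to cancel it, meaning that inflammation, low HDL and hypertension together protected them. That is implausible. The likeliest selective loss is of people with both poor biomarkers and rapid decline, which would make the estimate somewhat conservative. A table comparing included and excluded respondents will show whom the sample represents.

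I should take the half point, with its confidence interval, as a credible adjusted association. People with three abnormal systems gain modestly more disability over four years, about one extra point on the 0–11 scale for every two people, compared with those who have none.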